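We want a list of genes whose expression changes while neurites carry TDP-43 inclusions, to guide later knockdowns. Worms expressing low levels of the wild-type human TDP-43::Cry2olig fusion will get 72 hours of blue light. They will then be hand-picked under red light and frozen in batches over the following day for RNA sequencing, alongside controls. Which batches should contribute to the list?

Each library captures the moment of freezing, so inclusions must still exist then. They look immobile by one-minute photobleaching through six hours without blue light, yet disappear around twelve, by a route still unsettled. Pooling a whole day could therefore mix worms that have inclusions with worms that have lost them. It follows that waiting plus picking should total at most six hours.

Outcomes vary among labs, so verify that limit by counting neurite inclusions in separate cohorts over 24 hours against unilluminated siblings. Start picking at lights-off, and build the list from batches frozen within the verified window.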